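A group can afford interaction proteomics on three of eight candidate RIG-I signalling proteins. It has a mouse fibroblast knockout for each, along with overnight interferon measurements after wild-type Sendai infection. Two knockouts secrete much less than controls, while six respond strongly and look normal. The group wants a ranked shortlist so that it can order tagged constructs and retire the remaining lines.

Retest the six apparently normal lines with other stimuli before ranking anything. Set established C- or V-deficient Sendai beside wild type at equal dose and time, adding Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA.

This follows from how each measurement arises. Sendai supplies both RNA that activates RIG-I and proteins that oppose the response. The ratio R = knockout interferon / control interferon therefore describes a gene under one particular stimulus. Losing a core component pushes R towards zero. Losing a partial contributor can leave R near one with wild-type virus, yet lower it with other triggers. Antagonism may explain this, though the mechanism is unsettled and the evidence covers only TRAF6.

The signal also divides among IRF3, IRF7 and NF-κB, so one output cannot vouch for all three. Measure IRF3 dimers, early non-α4 IFNα transcripts and IL-6, respectively, and calculate the same ratio for every stimulus and readout.

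Shortlist proteins whose defects recur across stimuli and disappear on re-expression. Ranking by the original ratio could discard a real contributor.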